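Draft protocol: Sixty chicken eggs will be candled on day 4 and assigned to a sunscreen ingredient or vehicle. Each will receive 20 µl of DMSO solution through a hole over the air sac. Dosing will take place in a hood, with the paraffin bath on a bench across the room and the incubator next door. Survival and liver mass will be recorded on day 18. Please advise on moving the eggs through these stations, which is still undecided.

Comments: The place of dosing is separated from the place of finishing. Such layouts encourage people to accumulate a load before carrying it over, and specimens then sit in their dosing position with the liquid still pooled. If sensitive tissue is next to that pool, the floor plan helps to determine the injury.

In this case a load would be eggs standing blunt end up, each with its embryo floating under the air sac. Concentrated solvent probably reaches the embryo there. Increased mortality is reported after just a few minutes, although this hasn't been confirmed by controlled comparison. You would risk losing livers from both groups, and any group that waited longer could look falsely vulnerable. Arrange the stations so that no dosed egg waits upright.

1. Bring the molten paraffin, labels and a rack for horizontal eggs within reach of the hood's working area.
2. Interleave the treatments, and take up only one egg at a time.
3. Disinfect, drill and place 20 µl on the inner shell membrane without puncturing it.
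4. Seal the egg and lay it on its side straight away, aiming for seconds, before recording it or taking another.
5. Carry the rack next door with the eggs lying down, and incubate them horizontally in random positions.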